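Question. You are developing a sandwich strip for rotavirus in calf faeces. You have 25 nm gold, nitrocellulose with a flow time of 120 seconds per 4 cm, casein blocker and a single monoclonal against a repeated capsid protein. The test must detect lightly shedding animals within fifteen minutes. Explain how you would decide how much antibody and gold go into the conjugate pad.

Model answer. With only one antibody, labelling and capture draw on a common stock of sites. Whenever a stock is limited, whatever one consumer takes is denied to the other. Thus a flood of random DNA can erase a protein's binding to a labelled sequence that it prefers, possibly through weight of numbers.

The conjugate has time as well as numbers, since it binds throughout migration while the line gets only brief contact. It may occupy so many epitopes that virus escapes capture and light shedders test negative.

More antibody per particle or more conjugate can therefore reduce signal, even with washed gold and a multivalent target. Masking is unproven and laboratories disagree, with best optical densities (OD) ranging from 0.5 to 4–6, so I would measure the response. I would find the lowest loading that protects OD 1 gold against salt, prepare conjugates at 0.5, 1, 1.5 and 2 times that, and check their spectra for aggregation. Each would run at OD 0.5, 1, 2, 4, 6 and 8 at constant volume. Using duplicate weak faecal positives and blanks, I would select the darkest stable condition without background.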